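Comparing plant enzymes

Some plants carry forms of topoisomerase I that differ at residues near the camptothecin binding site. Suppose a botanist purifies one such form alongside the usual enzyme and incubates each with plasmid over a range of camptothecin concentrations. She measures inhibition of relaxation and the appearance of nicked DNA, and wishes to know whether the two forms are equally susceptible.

The usual approach compares half-maximal concentrations, which conceals how much DNA is broken. A resistant enzyme can show ordinary catalytic inhibition and reach half of a tiny cleavage maximum at an unusually low dose.

Instead, titrate equal amounts of comparably active enzyme to saturation, expressing nicked plasmid as a percentage of input. For each form, calculate net cleavage = plateau − drug-free baseline. Equal susceptibility requires similar net cleavage as well as similar potency, and a much smaller rise supports resistance. Experience comes from bacterial type II enzymes, so confirm in cells where possible.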